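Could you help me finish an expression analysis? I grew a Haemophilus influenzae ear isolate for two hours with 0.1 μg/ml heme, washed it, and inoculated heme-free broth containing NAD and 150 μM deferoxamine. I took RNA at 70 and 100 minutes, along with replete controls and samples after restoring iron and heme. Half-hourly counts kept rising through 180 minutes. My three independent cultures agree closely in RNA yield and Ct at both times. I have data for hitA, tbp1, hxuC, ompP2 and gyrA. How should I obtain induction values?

The usual approach is to harvest while counts look healthy and calculate relative expression, and its weakness is that growth up to harvest cannot vouch for the RNA. In a strain sensitive to heme starvation, transcripts can already be erratic at peak counts, with only a modest decline afterward as a warning. Such strains need a richer seed, starting at about 2 μg/ml heme.

Your isolate, however, was still multiplying 80 minutes after the last harvest, and its transcripts are reproducible. It tolerates your conditions, so go ahead with the ordinary analysis.

1. Keep both time points and the 0.1 μg/ml seed. There is no reason to regrow anything with extra heme.
2. Make the routine assay checks. The controls without template and without reverse transcriptase should be clean, and the primer pairs should amplify with similar efficiencies, close to a doubling per cycle.
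3. Average the technical wells for each sample. Subtract its gyrA Ct from each target Ct to obtain ΔCt.
4. For each culture and time, subtract the matching replete ΔCt from the depleted ΔCt. This gives ΔΔCt, and the fold change is 2^(−ΔΔCt).
5. Inspect the biological pattern. Expect hitA, tbp1 and hxuC to rise severalfold or more during depletion and to fall after iron and heme are restored. The ompP2 ratio should stay near one.
6. Calculate the mean and confidence interval across the three cultures on the ΔΔCt scale, then convert them to fold changes. Report the two times separately, together with the growth curve and seed concentration.

These conditions are established for this isolate in this broth. If you change either, follow counts beyond harvest and compare yields again. If you later compare isolates, give them all one seed concentration that each tolerates, so that differences in preparation are not mistaken for differences between strains.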